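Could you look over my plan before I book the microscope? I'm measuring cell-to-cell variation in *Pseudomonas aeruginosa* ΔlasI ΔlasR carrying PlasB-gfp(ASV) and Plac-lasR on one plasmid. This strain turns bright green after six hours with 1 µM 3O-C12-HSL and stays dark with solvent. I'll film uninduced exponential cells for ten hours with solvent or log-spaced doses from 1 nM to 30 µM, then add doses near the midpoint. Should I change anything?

Go ahead with your strain. A lasR deletion causes trouble when Plac-lasR supplies too little receptor, and then you need a ΔlasI host with its chromosomal copy. That varies between labs and has to be checked locally, but your double mutant's signal-dependent glow already demonstrates complementation.

Run the series as written. Ten hours allows for the slow rise of GFP(ASV), and your range does not assume saturation at 1 µM. Confirm the plateau before refining the midpoint, and report intensity, fraction ON and growth for each concentration.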